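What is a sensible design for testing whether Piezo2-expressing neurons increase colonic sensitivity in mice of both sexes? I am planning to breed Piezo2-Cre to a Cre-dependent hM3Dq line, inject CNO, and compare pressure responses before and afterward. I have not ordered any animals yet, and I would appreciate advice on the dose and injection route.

Confine hM3Dq to colonic afferents from the start, using Piezo2-Cre mice without the hM3Dq allele. In your proposed cross, CNO doses that males tolerate cause dyspnea or death in females, and neither reducing the dose nor going intrathecal has yielded a safe, effective option. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic muscle wall and wait two months. Then record before and one to two hours after 2 mg/kg intraperitoneal CNO, monitoring breathing. Keep males as positive controls and verify ganglion labeling. Females may remain unsensitized, though evidence is thin, and that alone does not justify more CNO.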